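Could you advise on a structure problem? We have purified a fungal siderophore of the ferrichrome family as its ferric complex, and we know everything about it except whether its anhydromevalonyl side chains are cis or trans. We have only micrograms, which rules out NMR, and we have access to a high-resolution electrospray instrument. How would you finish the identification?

These isomers break apart by different routes as free ligands, whereas their ferric complexes yield similar fragments. Begin by removing the iron with 8-hydroxyquinoline, then desalt and record MS/MS of the metal-free [M+H]⁺. Call it trans if it readily expels a hydroxyornithine residue from within the ring (130.074 Da) while holding on to all three side chains. Call it cis if it chiefly sheds those chains, 112.052 Da at a time. Measure the losses accurately, since cis gives a minor one at 130.063 Da. Few compounds underpin this rule, so check ambiguous patterns against standards.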